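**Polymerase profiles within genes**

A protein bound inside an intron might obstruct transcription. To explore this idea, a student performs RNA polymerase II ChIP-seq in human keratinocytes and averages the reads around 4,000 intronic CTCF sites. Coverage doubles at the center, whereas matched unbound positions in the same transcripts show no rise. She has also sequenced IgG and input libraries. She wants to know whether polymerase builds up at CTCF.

Most analysts would first check IgG and mappability, then declare pausing. Yet chromatin recovery alone can double or triple coverage while passing both checks and sparing unbound positions.

Instead, profile matched input at both site classes. In each bin, divide ChIP counts by input counts, and compare bound with unbound sites by Fisher's exact test on the four counts. Equal ratios mean no detectable enrichment. A higher ratio at CTCF remains provisional, particularly near active promoters. Exclude an input dip, then verify occupancy independently. Pausing also requires a coincident sense-strand peak in nascent transcription.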